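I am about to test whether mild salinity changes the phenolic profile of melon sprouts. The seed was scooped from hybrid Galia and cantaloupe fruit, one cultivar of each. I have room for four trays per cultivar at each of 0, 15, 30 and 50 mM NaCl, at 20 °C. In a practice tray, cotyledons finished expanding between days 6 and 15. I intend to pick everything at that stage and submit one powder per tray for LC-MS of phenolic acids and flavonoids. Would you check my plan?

Make one major change: submit an early and a late powder from each tray, and treat cohort as an experimental factor. Sprouts that look equally developed but are ready a week apart can differ severalfold in some phenolics, often exceeding the effect of mild salt. They can also respond differently to it. Total phenolics may conceal this, because classes move in opposite directions.

1. Follow about 200 seeds of each cultivar to fix your harvest windows. Scale the sowing so that even a tray's smaller cohort provides roughly 0.1 g dry.
2. Start with harvests on days 6 and 14, adding a day or two at 30 and 50 mM. Each time, remove only sprouts whose cotyledons are fully expanded. Tally overgrown ones and leave them out. If readiness is continuous, pick daily into windows defined beforehand.
3. Give each cohort from each tray its own tube through counting, weighing, freezing and freeze-drying. Keep the sampled organs constant, and measure shoots and roots, as late shoots can be far shorter.
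4. For every compound and class, fit salt × cohort × cultivar with a random tray effect. Two powders from one tray are not independent replicates.
5. Present salt effects within each cohort, alongside the cohort shares.
6. If you want a tray value, use C = (1 − w)E + wL, with E and L the early and late concentrations and w the late fraction of dry mass. Repeat the calculation with the control's w, since salt can make more sprouts late. For example, if L = 4E, moving w from 0.3 to 0.4 lifts C by 16% although neither cohort has changed.

The supporting evidence is narrow and cultivars can disagree, so establish the pattern in both of yours. Cohort also bundles germination speed, exposure time and possibly genotype, which this design cannot disentangle.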